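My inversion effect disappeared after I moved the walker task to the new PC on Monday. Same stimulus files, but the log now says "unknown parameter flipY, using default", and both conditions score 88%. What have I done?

You've almost certainly been showing upright walkers in both conditions. The software on the new PC doesn't recognise flipY, so it uses its default, presumably no flip, which would explain the matching 88%. Run one inverted trial and look at the screen to confirm.

- If the walker is upright, the likeliest cause is a different version of the presentation software or toolbox. Compare versions with the old PC, then install the old one or use the new version's name for that parameter.
- If the versions match, another copy of your drawing function or configuration may be loading. Check which file is actually called, using "which -all" with the function name in MATLAB or the module's file path in Python.
- If you need to test today, flip the coordinates yourself by reflecting each y value about the walker's fixed vertical centre. Remove flipY so that a later repair can't flip it twice.

Search all logs since Monday for that warning and exclude those sessions from the inversion analysis. Their upright trials may still be usable, and data from the old PC are unaffected. If you rerun those participants, note their extra upright practice.

Before restarting, check walker size and speed, since a different resolution or refresh rate can change both, and make unknown parameters stop the script with an error.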